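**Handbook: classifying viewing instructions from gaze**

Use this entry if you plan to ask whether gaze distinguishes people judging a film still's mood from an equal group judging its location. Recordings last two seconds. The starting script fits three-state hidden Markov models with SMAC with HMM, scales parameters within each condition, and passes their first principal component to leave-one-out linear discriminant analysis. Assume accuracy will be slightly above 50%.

1. Replace the separate scaling, because it uses the labels. Estimate scaling, component and classifier from training folds alone.
2. **Choose 10 seeds beforehand and refit every model under each.** With the starting script on these recordings, the random seed alters mean accuracy by a few points and changes whether weak effects are significant. How much variation survives step 1 is uncertain, and these runs measure it.
3. Cross-validate each set of fits with true labels and one shared set of 2,000 participant-level shuffles. Shuffling a single set is insufficient because nothing gets refitted.
4. Confirm that shuffled accuracy is near 50%, as meaningless labels should score at chance. If it is far higher, inspect preprocessing, reduce features and rerun.
5. Proceed, reporting all seeds, when verdicts match and their accuracies vary little relative to the margin over chance.
6. Otherwise, examine stills scoring far below chance and tabulate every seed's mean accuracy, shuffled accuracy and p value. Choosing the best would overstate the evidence. Where significance flips, describe the result as fragile.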